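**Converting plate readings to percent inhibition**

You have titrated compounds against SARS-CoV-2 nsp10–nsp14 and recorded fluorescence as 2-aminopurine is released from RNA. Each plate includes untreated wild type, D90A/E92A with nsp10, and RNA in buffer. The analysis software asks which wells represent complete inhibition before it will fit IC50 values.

**Action:** Choose RNA in buffer. Any activity in the mutant would inflate percent inhibition and shift the fits.

**Reason:** With nsp10, D90A/E92A may rise slowly, after a lag if the reporter is penultimate. Other labs detect nothing by FRET or gels. The disagreement is unexplained, so test your stock.

**Check:** Before blaming RNase, assay separately purified nsp10, mutant and wild type alone, then each nuclease with nsp10, at matched concentrations. Read well beyond the wild-type plateau. Comparable activity from one component suggests contamination. Activity requiring both supports intrinsic catalysis without excluding wild-type carryover.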